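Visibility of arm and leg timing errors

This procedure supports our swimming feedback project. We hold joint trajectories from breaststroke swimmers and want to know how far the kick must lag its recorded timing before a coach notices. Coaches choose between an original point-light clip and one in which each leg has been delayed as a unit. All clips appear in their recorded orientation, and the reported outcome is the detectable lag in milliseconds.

1. Check the purpose. Whole-limb delays cause trouble when an inversion cost must demonstrate biological motion processing, because they give similar upright and inverted thresholds. That purpose calls for desynchronizing joints within limbs. Here we measure sensitivity to timing between limbs, in one orientation.
2. Delay hip, knee and ankle together as planned, because separating them would introduce distortions unrelated to a late kick.
3. Show complete strokes for equal durations, since judging coordination takes time.
4. Staircase the lag and report the 75 percent correct threshold, which answers the coaching question directly.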